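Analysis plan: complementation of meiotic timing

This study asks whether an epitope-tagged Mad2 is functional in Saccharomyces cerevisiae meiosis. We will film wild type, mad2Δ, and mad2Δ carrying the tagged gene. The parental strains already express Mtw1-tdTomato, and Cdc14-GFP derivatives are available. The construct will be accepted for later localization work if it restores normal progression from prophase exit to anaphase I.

Anaphase I will be scored in Rec8-GFP derivatives, at the first frame of sudden, lasting bulk signal loss, after checking each genotype against poleward separation. Cdc14 would exaggerate the deletion's acceleration because, without Mad2 or Mad1, release often precedes even metaphase I kinetochore splitting. Loss of Mad3 does not cause this.

We will report the time from kinetochore reclustering to splitting, the time from splitting to Rec8 loss, and their total. Rescue must correct both the deletion's prolonged first interval and its shortened second, since these can offset each other.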